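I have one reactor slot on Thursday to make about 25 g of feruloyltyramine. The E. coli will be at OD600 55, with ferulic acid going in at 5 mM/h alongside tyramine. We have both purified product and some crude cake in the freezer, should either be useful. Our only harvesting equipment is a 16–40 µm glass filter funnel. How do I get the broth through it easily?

Start the feed without adding either stock. Used as seed, both remove the concentration spike but risk plugging your funnel, and neither gives more product or averts the brief slump in breathing rate of the culture.

Let dissolved feruloyltyramine build to around 2 mM and crash out by itself. Respiration should fall by about half, then rebound within hours. Filter as soon as you harvest, since refrigeration beyond two days slows drainage.

This advice has only slender evidence behind it. Log filtration time and recovery as the baseline for any later change.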